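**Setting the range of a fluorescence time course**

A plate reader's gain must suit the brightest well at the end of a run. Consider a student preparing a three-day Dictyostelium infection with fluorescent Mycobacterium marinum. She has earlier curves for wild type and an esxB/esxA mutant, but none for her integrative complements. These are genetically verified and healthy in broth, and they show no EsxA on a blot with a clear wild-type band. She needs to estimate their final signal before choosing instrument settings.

She should allow for the complements to become as bright as wild type. Borrowing the mutant's curve seems natural, but it assumes that protein too scarce to detect is too scarce to work. EsxA appears to support growth at very low levels, so settings based on that assumption could saturate the detector.

The forecast follows from the rescue fraction, R = (C − M)/(W − M), where C, M and W are the fold changes of complement, mutant and wild type. Rearranging gives C = M + R(W − M). For a genetically correct clone, she provisionally sets R near one, whether or not it gives a band. The expected final signal is then about the starting signal multiplied by W. She chooses one gain for all strains, with room above that value.

This expectation has a small evidence base and will not hold for every clone. She checks it by measuring R at 72 hours for two or three preselected clones, beside both reference strains at similar loads, in at least three independent infections.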